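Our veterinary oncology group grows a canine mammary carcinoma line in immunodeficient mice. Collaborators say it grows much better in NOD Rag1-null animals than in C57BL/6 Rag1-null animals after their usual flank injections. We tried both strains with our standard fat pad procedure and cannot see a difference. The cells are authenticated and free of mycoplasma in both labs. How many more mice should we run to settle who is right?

You could both be right, and enlarging your fat pad groups won't resolve it. The same cells can expose a strain difference under the skin and show none in mammary tissue. It can also go the other way, with loss of a host stromal gene slowing only fat pad tumors. Neither placement detects every host effect. Support for this comes mainly from one human line, so treat it as a possibility to test in your dog cells.

Run four groups together in one facility, with both strains randomized across both placements. Use females of the same age, one cell harvest and one dose. Leave out Matrigel if the cells engraft without it. A small pilot will supply the variance, and you should size the groups for the interaction.

Compute length × width²/2 and fit `log(volume) ~ strain * site * day + (1 | mouse)`, centering day on a comparison date before ulceration. The strain-by-site term tests whether the strain ratio changes with placement. Finding significance at just one site does not establish that. Report both ratios with confidence limits, and label your present null as a fat pad result.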